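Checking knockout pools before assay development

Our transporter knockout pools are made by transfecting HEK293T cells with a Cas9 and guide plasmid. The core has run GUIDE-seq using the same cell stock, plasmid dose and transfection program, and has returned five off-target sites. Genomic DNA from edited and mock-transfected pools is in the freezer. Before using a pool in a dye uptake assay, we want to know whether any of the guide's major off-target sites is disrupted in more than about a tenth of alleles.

1. Compare the discovery conditions with the conditions of use. When a plasmid-transfected line stands in for primary cells treated with ribonucleoprotein, sites can rank differently, and every hit can be negative while unlisted sites are edited. A specificity claim then requires sequencing both experimental and computationally predicted sites in the primary cells. Here the cells and delivery match, and only frequent edits matter, so use the core's list.

2. Amplify the target and the five sites from the edited pool. Tag capture can miss infrequent breaks, but it is well suited to nominating heavily cut sites in the system where it was run.

3. Sequence the same amplicons from the mock pool, because background errors differ between loci.

4. Divide indel reads by total aligned reads at each site and subtract the mock fraction. GUIDE-seq read counts do not give this frequency directly.

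5. Accept the pool if the target is adequately edited and all five sites are below 10%. Record the sites and detection limit, since this check does not exclude rare edits elsewhere or large deletions.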